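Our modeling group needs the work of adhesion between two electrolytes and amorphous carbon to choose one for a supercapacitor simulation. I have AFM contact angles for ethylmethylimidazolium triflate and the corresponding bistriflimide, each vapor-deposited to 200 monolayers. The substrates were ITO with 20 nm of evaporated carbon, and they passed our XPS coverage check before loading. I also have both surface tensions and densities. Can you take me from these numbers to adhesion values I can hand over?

The calculation is short, but it needs angles that belong to carbon, and yours may not. These liquids can lift or displace the coating after it has passed XPS. Expect bare ITO by around 200 monolayers with the bistriflimide and around 100 with the triflate. Including it would probably make adhesion look too weak, and the error need not be equal for the two liquids.

1. Reexamine your samples first, as this matters most. Use SEM at 20,000–100,000× between droplets and inside pinholes. Watch for ITO grains, carbon that has drawn back, and minute droplets beside much bigger ones.

2. Profile suspicious areas by AFM for steps of about 20 nm. Indium reappearing in XPS strengthens the case, but its absence settles nothing because liquid may cover the oxide.

3. If the carbon has opened, withhold the adhesion values. Your angles then describe an altered surface, and there is no known correction.

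4. Make fresh samples at 25, 50, 100, 150, and 200 monolayers. One monolayer is h = [M/(N_A ρ)]^(1/3), about 0.7–0.8 nm, with M the molar mass, N_A Avogadro's constant, and ρ the density. Dose separate bare ITO alongside, and save undosed pieces of both surfaces.

5. Repeat the inspection. The limits above come mostly from qualitative imaging, so establish your own.

6. Measure angles at one dose that both coatings withstand, trying 50 monolayers first. Stay clear of coating edges, where liquid can creep underneath.

7. Review the full series and compare roughness, which coating can increase. If a continuous film precedes the droplets, they may rest on a wetting layer and need not signal weak attraction. If intact samples show only a film, report that without forcing an angle.

8. Calculate W = γ(1 + cos θ), where γ is surface tension and θ is the angle on intact coating. Give the modelers the dose, the evidence that the carbon survived, and any sign of a wetting layer, which would make W an effective value.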